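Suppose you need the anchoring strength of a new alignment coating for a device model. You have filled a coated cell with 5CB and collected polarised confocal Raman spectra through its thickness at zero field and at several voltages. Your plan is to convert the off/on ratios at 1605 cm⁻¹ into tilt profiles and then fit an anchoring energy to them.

That fit will mistake optics for anchoring. Switching changes the refractive index and hence the focus, so the collected signal varies with both depth and voltage for reasons besides local tilt. Before fitting anything, divide the 1605 cm⁻¹ intensity S by the polarisation-insensitive 625 cm⁻¹ intensity N from the same spectrum. Confirm that N stays constant when you rotate the polarisation on an aligned, untwisted cell. Then fit R = (S_off/N_off)/(S_on/N_on), including the reference noise. Depth structure that disappears in R was optical and tells you nothing about your coating.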